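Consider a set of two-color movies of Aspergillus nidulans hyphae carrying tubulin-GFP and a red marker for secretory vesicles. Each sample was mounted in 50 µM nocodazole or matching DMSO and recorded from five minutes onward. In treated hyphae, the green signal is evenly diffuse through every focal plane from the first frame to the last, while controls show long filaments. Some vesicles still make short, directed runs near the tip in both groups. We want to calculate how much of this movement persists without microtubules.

Movement recorded after a drug is the sum of movement on surviving microtubules and movement that needs none. The calculation follows from separating these terms.

Let M be the microtubule-dependent run frequency and B the independent frequency, assuming that they add and that the drug leaves B unchanged. Controls then give C = M + B. If a fraction f of microtubule transport survives treatment, treated cells give T = fM + B. The ratio T/C equals the independent share, B/C, only when fM is negligible.

That condition can fail when a yeast dose is applied briefly to a filamentous fungus. Podospora holds on to bundles at 175 µM and takes about 350 µM to lose them immediately. With f unknown, one would make a 33 mM stock and titrate from 30 to 350 µM against a tubulin reporter. Those figures have limited support and other labs' results are mixed, so the tubulin image is the thing to check in any new system.

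Here that image is already available. Tubulin is diffuse throughout the very cells being scored, for the entire recording, while controls show that filaments are detectable. We can take f as approximately zero, so T ≈ B, and 50 µM is sufficient. A higher dose would only add a risk of toxicity.

The ordinary analysis therefore applies:

1. Define a directed run by the same distance and duration thresholds in both groups.
2. Count runs in equal regions behind the tip over whole recordings, so that pauses are not mistaken for arrest.
3. Divide by observation time, and average within each independent culture to obtain T and C.
4. Report T/C with a confidence interval across cultures, and compare run speeds separately.

The remaining runs can be read as not requiring microtubules. Whether they use actin calls for a separate experiment.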